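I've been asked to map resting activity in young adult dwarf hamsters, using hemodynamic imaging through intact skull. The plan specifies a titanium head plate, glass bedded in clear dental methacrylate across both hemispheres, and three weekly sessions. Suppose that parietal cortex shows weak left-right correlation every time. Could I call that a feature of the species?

I'd be looking through something that starts setting as soon as it's mixed. With no way to pause that process, flaws can become permanent before I see them, and a permanent flaw repeats as faithfully as biology does.

A bubble over one parietal area would depress the correlation for both sides in all three sessions. I could end up describing my cement as hamster neuroanatomy.

In mice, self-curing adhesives can leave such blind patches, though reports vary by lab. In hamsters it's only a suspicion, so I'll pilot the cement alongside NOA61, which allows repairs until UV is applied. I'll seat the glass on a central drop, fill the edges, remove bubbles under magnification, and cure with the eyes shielded. I'll omit EDTA and urea/detergent, which offer no demonstrated lasting benefit in mice. Then I'll map obscured pixels at surgery and weekly, and interpret only pairs that are clear on both sides.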